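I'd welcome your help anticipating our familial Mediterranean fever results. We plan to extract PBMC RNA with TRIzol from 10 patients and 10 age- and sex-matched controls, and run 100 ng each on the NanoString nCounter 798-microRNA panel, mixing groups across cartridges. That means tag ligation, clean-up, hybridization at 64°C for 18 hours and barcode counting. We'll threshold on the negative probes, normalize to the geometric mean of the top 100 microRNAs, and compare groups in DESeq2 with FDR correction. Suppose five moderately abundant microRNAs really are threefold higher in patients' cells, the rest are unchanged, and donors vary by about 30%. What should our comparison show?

For an artifact to distort your comparison, it has to treat patients and controls differently, so I'd look at each step with that in mind. TRIzol extraction can lose some low-GC microRNAs when very few cells are used, and residual phenol or guanidine can inhibit ligation. Hiding a threefold change would take a large loss that tracked disease status. That is unlikely with comparable PBMC inputs, and your purity readings and ligation controls would flag substantial carryover.

Tag ligation and hybridization also favour some sequences over others, sometimes greatly. However, you are comparing each microRNA with itself across donors, so its efficiency cancels in the ratio. Mixing groups across cartridges keeps run effects from following diagnosis, and moderately abundant targets should sit well above the negative-probe threshold.

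Normalization will absorb a little of the real signal. If all five are among the top 100, they raise the patients' geometric mean by a factor of 3 to the power 0.05, or about 1.06. Threefold then becomes about 2.8-fold, and unchanged microRNAs read about 0.95-fold, which is too small a shift to matter. Just give DESeq2 raw counts with your normalization supplied as size factors.

Donor variation of 30% corresponds to roughly 0.42 log2 units, giving a standard error near 0.19 with ten per group. Your expected difference of about 1.5 log2 units is roughly eight standard errors, comfortably enough to survive correction across 798 probes, even with some added counting noise.

You should see all five microRNAs significantly higher in patients at close to threefold, with individual estimates mostly between about 2.2 and 3.7. The rest should cluster around no change or fall below background, with at most an occasional chance hit.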